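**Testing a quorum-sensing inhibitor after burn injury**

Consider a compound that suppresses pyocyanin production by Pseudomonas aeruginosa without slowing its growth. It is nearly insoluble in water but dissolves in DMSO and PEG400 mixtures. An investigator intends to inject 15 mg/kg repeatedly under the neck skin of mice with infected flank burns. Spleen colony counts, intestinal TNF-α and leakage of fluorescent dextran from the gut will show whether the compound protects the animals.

Select the vehicle for biological inactivity first and solubility second. Roughly 35% PEG400 stops P. aeruginosa growing, and 5% DMSO slows it. Repeated injections of 5% DMSO/40% PEG400 can reduce spleen counts and inflammation from a distant site, and may halve gut leakage. Untreated controls then flatter the drug, while vehicle controls can understate it because little disease remains to treat.

Begin instead with 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water. Concentration equals dose divided by dosing volume, so 15 mg/kg at 5 mL/kg requires 3 mg/mL. Stir in the dry compound, check pH and tonicity, sterile-filter once clear, and assay content and stability.

Next, compare growth curves with and without the vehicle at equal nutrient strength, watching for any slowing. Pilot it against equal-volume saline in burned, infected mice, using the intended route, schedule and readouts. Accept it only if shifts are small beside the expected drug effect, and retain both controls afterward.

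The animal evidence comes from one frequently dosed model, and cyclodextrins cannot be presumed inert, so the pilot is essential.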